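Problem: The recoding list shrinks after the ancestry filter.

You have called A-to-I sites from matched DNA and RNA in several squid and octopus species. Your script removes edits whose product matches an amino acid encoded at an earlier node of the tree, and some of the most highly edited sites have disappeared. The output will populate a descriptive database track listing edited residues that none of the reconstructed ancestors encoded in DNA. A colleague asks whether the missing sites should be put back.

Removing restorative sites causes trouble when the filter is used to decide whether editing is adaptive or compensatory. An ancestral G shows only past tolerance, which both explanations predict. For that question, you would keep every site, bound the number that must prefer G if editability had no value, and test for the implied substitutions.

Here, the track lists residues that the ancestors did not encode. That is a question about sequence history, with no inference about fitness, and ancestry answers it directly. Keep the filter and make the ordinary checks.

1. Confirm that each site is A in the animal's own DNA and shows G in RNA on the coding strand. Exclude genomic polymorphisms and reads that map ambiguously among paralogues.

2. Translate the unedited and edited codons in the correct frame. Where a codon has two edits, use the reads to see which combinations occur.

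3. Inspect the orthologue alignment around each site, and mask positions whose homology is doubtful.

4. Reconstruct ancestral amino acids from genomic coding sequences, with suitable outgroups. Transcript assemblies can carry an edited G and make it look inherited.

5. Compare the edited residue with each reconstructed ancestor on the lineage leading to that species. Remove confident matches, retain confident nonmatches, and mark uncertain cases as unresolved.

6. Repeat with a plausible alternative tree and a different selection of species, and flag labels that change. Record the nodes and confidence cutoff in the track description.

If the missing sites still match an ancestral residue, leave them out. Restorative sites are often strongly edited, so their loss does not indicate a faulty script.

Release the track as planned. Whether ancient coleoid recoding is adaptive remains disputed among labs, and anyone who later takes up that question should start from the unfiltered calls and check their answer across species sets and rules for inferring ancestral editing.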